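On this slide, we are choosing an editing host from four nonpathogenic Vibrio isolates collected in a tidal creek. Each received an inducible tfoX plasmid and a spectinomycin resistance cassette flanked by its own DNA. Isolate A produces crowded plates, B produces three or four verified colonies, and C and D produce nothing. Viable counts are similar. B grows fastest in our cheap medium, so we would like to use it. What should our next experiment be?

Swap the plasmid for one expressing tfoX and qstR together. Competence requires both regulators, and B may be short of QstR, which deleting its nuclease would not remedy. Compare the pair with tfoX alone and empty vector, holding donor DNA constant, and plot resistant colonies per viable cell logarithmically. A weak transformer can climb a hundredfold, though the evidence is narrow, so check with replicates. Expect little change in A, and do not count on rescuing C or D. Only then should you rank your hosts.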